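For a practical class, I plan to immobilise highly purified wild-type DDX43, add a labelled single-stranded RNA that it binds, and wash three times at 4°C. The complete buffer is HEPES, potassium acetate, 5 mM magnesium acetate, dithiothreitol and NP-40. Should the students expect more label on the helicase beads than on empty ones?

An active enzyme is being asked to keep hold of its substrate, with its metal cofactor on hand. Wherever such an enzyme can continue cycling, it may release its cargo before you measure it. That is the reason for trying EDTA in place of magnesium when isolating helicase complexes from lysates, which bring cellular ATP with them.

Release through turnover needs fuel, though, and your purified components and buffer supply none. Magnesium alone cannot drive the cycle. Some helicases need nucleotide to grip RNA well, but wild-type DDX43 binds without ATP and lets go when it is supplied. Keep the protein and buffer as they are, and tell the students to expect more label on the helicase beads.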